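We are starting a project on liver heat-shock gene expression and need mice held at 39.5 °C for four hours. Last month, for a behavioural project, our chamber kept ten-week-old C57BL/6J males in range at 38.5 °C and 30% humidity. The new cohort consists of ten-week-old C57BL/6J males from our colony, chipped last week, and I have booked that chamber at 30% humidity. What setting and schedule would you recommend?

Use 38.5 °C and run your normal session. A setting becomes doubtful when the strain changes. C58/J, for instance, rests cooler than C57BL/6J yet needs air about 5 °C lower and climbs above 40 °C at your setting, which is why unfamiliar strains are brought up from around 33.5 °C. Your cohort is C57BL/6J again, with age, sex, chamber and humidity unchanged, so last month's records apply and no fresh pilot is needed.

Read the chips every five minutes during warm-up and at least every twenty once temperatures are steady. Keep the routine welfare limits agreed with your veterinarian, such as lowering the heat near 40 °C and removing and cooling any animal that hits 40.5 °C or becomes distressed.

Both heated and unheated groups should receive 0.5 ml of saline at zero, two and four hours. If mice recover before liver collection, give them twenty minutes apiece at 32 °C, 28 °C, 23 °C and room temperature. Collect control tissue on the same timetable.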